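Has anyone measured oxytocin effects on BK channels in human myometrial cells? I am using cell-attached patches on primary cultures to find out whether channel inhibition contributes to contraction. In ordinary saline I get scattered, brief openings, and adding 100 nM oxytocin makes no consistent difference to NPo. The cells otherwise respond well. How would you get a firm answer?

Records like yours arise from channels that are mostly shut at resting calcium and then experience everything oxytocin does at once. Released calcium favors opening, so an accompanying inhibitory signal could leave NPo looking unchanged.

Separate the effects by making calcium high in advance. Keep 1.8 mM CaCl2 in your saline, add 1 µM ionomycin, and record a steady plateau. Then introduce oxytocin in the same ionomycin solution. Record several minutes of each, continuing until the estimates settle. The inhibited fraction is 1 − NPo(with oxytocin)/NPo(plateau).

You now have openings to lose and little scope for another calcium surge. Calcium-dependent enzymes can also keep working, whereas chelation might silence the pathway you want to find.

The evidence is slim and comes from rat arterioles, so validate this in your cultures. Look for a flat calcium signal on adding oxytocin, stable unitary currents, little rundown with vehicle, and protection by an oxytocin antagonist. Even a clear decrease will not tell you how large the effect is in a contracting uterus.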